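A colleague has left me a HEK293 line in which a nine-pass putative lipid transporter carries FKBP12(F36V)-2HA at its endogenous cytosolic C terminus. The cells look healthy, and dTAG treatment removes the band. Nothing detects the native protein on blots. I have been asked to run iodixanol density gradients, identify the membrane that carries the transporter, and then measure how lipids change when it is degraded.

Most people would fractionate this line and match the HA peak to an organelle marker. But that locates a fusion carrying an extra domain of about 12 kDa, which might stall in transit. A small delivered fraction could keep the cells healthy, and repeated gradients or extra clones would faithfully reproduce the wrong peak. The evidence comes from a different degron on a single protein, so I need to test whether it applies here.

First, I will make a 2HA-only knock-in from the same parent, with matching guide, homology arms, linker and untranslated region. This matters most, because that line will supply the location.

Second, I will run both lines untreated on parallel gradients, probing for endoplasmic reticulum, Golgi, endosome, lysosome and plasma membrane markers. For each marker peak, I will divide the background-subtracted HA in those fractions by HA across the whole gradient, judging differences against the spread among clones. Long exposures may reveal a minor delivered pool. Co-staining across the cell cycle will help resolve overlapping organelles and temporary residence.

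Third, I will load both lysates on one gel. After allowing for tag mass, a changed ratio of full-length to shorter forms would suggest altered processing.

Fourth, if the profiles disagree, I will favor 2HA for now and test it by mass spectrometry of fractions from unedited cells. That check is especially important if 2HA also tracks early secretory membranes.

Fifth, I will keep even a misplaced fusion for depletion if untreated cells behave normally, degradation is efficient and a degron-free copy rescues. CRISPR interference should reproduce the phenotype. Failing that, I will move the degron or switch systems.

Finally, the lipidomics will include untreated fusion cells and parental cells with and without dTAG, since the tag alone could shift lipids before anything is degraded.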